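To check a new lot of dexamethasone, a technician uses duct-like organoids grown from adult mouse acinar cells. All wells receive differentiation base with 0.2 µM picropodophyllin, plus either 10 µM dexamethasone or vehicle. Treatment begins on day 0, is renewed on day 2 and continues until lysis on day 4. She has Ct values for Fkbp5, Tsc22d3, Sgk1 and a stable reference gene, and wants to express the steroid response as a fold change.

Begin with what the cells experienced. Dexamethasone and picropodophyllin become counterproductive when they remain beyond day 4, blunting the later rise in digestive enzyme transcripts. These wells were lysed on day 4, so all exposure fell within the useful window. Treating until harvest was appropriate, and the ordinary comparison with vehicle applies.

1. With near-perfect amplification, N starting copies become N × 2^c after c cycles.
2. The signal crosses threshold at some amount K, so N = K × 2^(−Ct).
3. Dividing target by reference cancels the amount of input RNA. The ratio is proportional to 2^(−ΔCt), where ΔCt is target Ct minus reference Ct.
4. Dividing treated by vehicle cancels the remaining constant, giving fold induction = 2^(ΔCt of vehicle − ΔCt of treated).

Thus, each cycle by which treatment lowers ΔCt represents a doubling. She should verify primer efficiencies, average ΔCt across replicate wells and apply the formula to each gene. Induction of all three supports glucocorticoid activity in the new lot, which answers her question without a withdrawal arm.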